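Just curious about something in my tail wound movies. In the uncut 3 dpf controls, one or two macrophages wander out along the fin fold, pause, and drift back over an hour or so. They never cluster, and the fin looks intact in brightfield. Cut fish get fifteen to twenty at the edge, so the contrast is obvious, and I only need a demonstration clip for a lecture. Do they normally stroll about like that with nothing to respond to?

Yes, that's normal. Macrophages at 3 dpf patrol healthy tissue, including the fin fold, and one or two wandering out, pausing and drifting back is ordinary surveillance. A response to damage looks like your cut fish, with many cells heading the same way and staying there.

Your controls are fine to use. Play the two clips side by side at the same speed, with a timestamp, and point out a wanderer, as it shows the audience the difference between patrolling and recruitment rather nicely.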